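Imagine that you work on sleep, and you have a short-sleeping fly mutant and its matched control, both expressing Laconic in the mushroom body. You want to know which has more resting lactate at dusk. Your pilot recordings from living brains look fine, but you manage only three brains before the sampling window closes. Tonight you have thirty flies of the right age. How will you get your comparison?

Fix them at dusk and image afterward. You might fear losing the signal, but relative differences can survive, possibly because fixation preserves the sensor's conformation. Dissect in PBS with short, equal delays, give every brain 30 minutes in ice-cold 4% paraformaldehyde, then rinse and mount identically. Compare background-corrected YFP/CFP lobe by lobe, using brains as replicates. Higher means less lactate. The evidence is thin, so check that bathing fresh brains in 40 mM lactate before fixation lowers the ratio relative to PBS, and store those controls alongside your samples.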